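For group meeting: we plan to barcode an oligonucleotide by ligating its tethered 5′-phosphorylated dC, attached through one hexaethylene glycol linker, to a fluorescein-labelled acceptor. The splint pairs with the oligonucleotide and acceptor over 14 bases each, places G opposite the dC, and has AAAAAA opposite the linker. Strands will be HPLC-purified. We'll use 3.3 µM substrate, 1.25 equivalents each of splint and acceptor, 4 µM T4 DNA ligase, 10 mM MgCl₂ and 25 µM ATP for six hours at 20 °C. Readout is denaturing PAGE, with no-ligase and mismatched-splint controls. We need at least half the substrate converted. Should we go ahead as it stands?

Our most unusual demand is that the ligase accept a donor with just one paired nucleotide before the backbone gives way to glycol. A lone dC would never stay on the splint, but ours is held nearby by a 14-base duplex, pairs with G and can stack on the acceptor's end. All of that assumes the splint lets it get there, so how stiff and long is AAAAAA? Adenines stack strongly, and six in a helix hold the flanking pairs nearly 3 nm apart. Our linker typically spans about 1.9 nm and cannot exceed about 2.5 nm, so we risk holding the dC out of reach.

How badly this hurts has been learned by trial, on few junctions, and is beyond such an estimate. Six adenines generally give only a trace of product, while thymidines, which probably loop out, do much better. Two unpaired bases fit the linker best.

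We should change the spacer to TT, keep the reaction conditions, and confirm on the planned gel that at least 40% of the fluorescence reaches product, which corresponds to half the substrate.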